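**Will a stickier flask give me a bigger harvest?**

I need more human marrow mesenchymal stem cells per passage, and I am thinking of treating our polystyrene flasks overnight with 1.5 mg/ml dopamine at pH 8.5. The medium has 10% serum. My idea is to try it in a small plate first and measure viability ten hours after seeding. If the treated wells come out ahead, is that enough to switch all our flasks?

No, because ten hours falls within a temporary lead. That much polydopamine on its own improves these cells' grip but slows their division, and by 24–72 hours the viability signal sits below that of untreated plastic. Experience differs across labs, so extend your pilot: measure both signal and cell number in treated and untreated wells at roughly 6, 24 and 72 hours, and go by the late counts. With harvest size as your priority, plan on a light coating or one topped with collagen for any flasks you treat.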